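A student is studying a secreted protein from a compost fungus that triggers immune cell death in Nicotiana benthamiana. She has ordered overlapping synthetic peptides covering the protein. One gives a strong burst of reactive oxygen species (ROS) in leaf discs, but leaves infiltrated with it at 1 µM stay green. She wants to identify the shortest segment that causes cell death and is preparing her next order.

**1. Do the green leaves show that she needs a longer segment?**

No. A free peptide can trigger ROS without visible death even though the same segment kills when attached to a carrier. Ordering ever longer peptides could inflate her minimum.

**2. What should she test next?**

She should keep peptides for ROS and map death with His-tagged maltose-binding protein (MBP) fusions. She expresses the ROS-active core, the core with four native residues on each side, and stepwise truncations in E. coli, then purifies them on nickel resin, leaving MBP attached. She infiltrates equal molarities well above the full-length protein's half-maximal dose, for example 1 µM if that dose is tens of nanomolar. Every leaf also receives identically purified MBP and the full-length fusion.

**3. When may she call a segment inactive?**

She may do so, for that dose, when its fusion has the expected mass yet repeatedly resembles MBP while a longer fusion kills. Evidence for the format effect comes from one protein family, so she should also compare her exact core free and fused.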